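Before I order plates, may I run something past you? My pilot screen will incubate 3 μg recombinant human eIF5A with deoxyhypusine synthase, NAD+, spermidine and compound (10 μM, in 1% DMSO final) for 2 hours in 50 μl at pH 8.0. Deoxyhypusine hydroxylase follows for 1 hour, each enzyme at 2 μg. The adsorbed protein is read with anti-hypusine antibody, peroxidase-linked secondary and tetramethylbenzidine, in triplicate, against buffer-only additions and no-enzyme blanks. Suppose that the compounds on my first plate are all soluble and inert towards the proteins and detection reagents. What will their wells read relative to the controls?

The one difference between your inert-compound wells and the buffer controls is 1% DMSO, about 140 mM, so I would check whether that can affect the reaction or the readout.

Your 3 μg of eIF5A is roughly 180 pmol, or 3.5 μM. The synthase contributes about 50 pmol of subunits and the hydroxylase about 60 pmol, so each needs only a few turnovers, with two hours and one hour available. Provided the enzymes are reasonably active and NAD+ and spermidine are in excess, conversion should be well advanced. Most soluble enzymes tolerate 1% DMSO with little change in rate, and I see no particular reason for these two to be exceptions. Even a 10% slowing would cost at most about 10% of the product, and much less near completion. Mimicking a convincing hit would take something like a halving of activity or more, which is unlikely at this concentration.

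DMSO could also conceivably alter adsorption or detection. However, you have about 7 μg of total protein competing for a surface that holds a few hundred nanograms, and so little solvent should barely change either the coverage or eIF5A's share of it. The DMSO is then washed away before the antibodies, peroxidase and tetramethylbenzidine arrive. Any saturation in detection would further flatten small differences. That, along with the generous enzyme load, could hide weak inhibitors later, but it would not make inert compounds look active.

Your compound wells should read essentially the same as the buffer-only controls, around 100% of control signal within ordinary well scatter, and well above the no-enzyme blanks. Putting 1% DMSO in the control wells is a cheap way to match them exactly, but I would not expect it to change this plate's result.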